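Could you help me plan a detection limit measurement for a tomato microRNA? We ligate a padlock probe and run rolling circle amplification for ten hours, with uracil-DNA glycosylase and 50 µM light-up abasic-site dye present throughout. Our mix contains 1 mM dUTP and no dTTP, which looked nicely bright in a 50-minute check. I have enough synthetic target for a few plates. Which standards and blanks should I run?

Settle the dUTP fraction before spending your standards, because the detection limit depends on it. Full substitution tends to lead for only the first 100 minutes or so, whereas fractions under about 2% can be brighter by ten hours. Your quick check may have endorsed a mix that costs you sensitivity.

1. At one target level, make dUTP 0, 0.5, 1, 2, 10 and 100% of a constant 1 mM dUTP plus dTTP. At complete consumption, your dye could cover only about 5% anyway.
2. Follow fluorescence for ten hours, subtract the 0% trace and choose by the last reading. I would expect a winner near 1%, but that estimate has little backing across templates and dyes.
3. Go lower if 0.5% comes first, then repeat the best fraction alongside those on either side.
4. With that mix, run a target dilution series in triplicate and at least ten target-free blanks, all for ten hours.
5. Estimate the detection limit as 3.3 times the blank standard deviation divided by the slope in the low linear range, and verify it with standards near that level.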